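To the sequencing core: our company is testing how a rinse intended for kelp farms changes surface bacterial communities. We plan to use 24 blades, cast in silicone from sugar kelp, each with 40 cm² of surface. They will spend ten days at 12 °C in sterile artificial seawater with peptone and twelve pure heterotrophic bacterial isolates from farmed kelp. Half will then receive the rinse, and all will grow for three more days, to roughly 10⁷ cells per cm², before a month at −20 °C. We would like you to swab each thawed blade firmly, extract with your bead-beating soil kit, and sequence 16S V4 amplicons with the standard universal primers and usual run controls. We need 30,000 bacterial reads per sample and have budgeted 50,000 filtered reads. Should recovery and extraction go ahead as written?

With kelp and universal V4 primers, our first worry would be that firm swabbing of thawed tissue releases chloroplast and mitochondrial DNA, which can swamp the bacterial reads. But these blades are silicone casts, kept in sterile medium with twelve heterotrophic isolates. We have no host tissue or algae, so gentler swabbing or blocking clamps would gain us nothing.

Could we end up reading reagent contaminants instead? We expect 40 cm² × 10⁷ cells per cm² = 4 × 10⁸ cells per blade. Even 1% recovery leaves 4 × 10⁶ cells, comfortably above ordinary kit background. We also need only 30,000/50,000 = 60% of filtered reads to be bacterial, and there is no substantial competing template.

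Next we should ask whether handling could hide or imitate a rinse effect. Freezing may rupture some cells, but we need their DNA rather than their survival, and it should keep for a month at −20 °C. Swabbing directly collects released DNA along with the biofilm, firm pressure helps with adherent strains, and bead beating deals with tough walls. Some recovery and copy-number bias will remain, but both groups share the same isolates and processing. Any rinse residue has to get through a kit designed to remove inhibitors, so it is unlikely to suppress amplification.

DNA from cells killed by the rinse could linger and soften a real difference. Three further days of growth should reduce its share, though we can't assume it disappears. That limits what we could say about killing, but it gives us no reason to recover the community differently, particularly as freezing would confound a viability treatment.

So yes, we should go ahead with recovery and extraction as written. We can be highly confident that nearly all filtered reads will be bacterial, and that samples reaching the budgeted depth will clear 30,000 comfortably.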